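A sample that has not been stabilised goes on reacting. Concentrated oxygen-bound haemoglobin, dialysed overnight without a reducing agent, can stop binding its partner, probably through oxidative damage of its own making. Protection belongs in the dialysis buffer, since later addition may not undo the harm.

Likewise, mouse blood left on ice for two hours can lose most of its plasma arginine, probably because an enzyme converts it to ornithine. Each tube must be spun immediately. Both samples apparently supply the agent of their own decay.

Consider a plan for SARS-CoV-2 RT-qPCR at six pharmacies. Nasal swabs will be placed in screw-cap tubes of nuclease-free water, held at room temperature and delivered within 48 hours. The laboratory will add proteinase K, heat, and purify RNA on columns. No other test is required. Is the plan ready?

Again, treatment comes only after an interval in which the sample can attack itself. Nasal RNases are the likely agent and viral RNA the target, so weak positives might be missed, although the size of any loss is unmeasured.

Unlike the blood, these swabs need not be rushed. Supply tubes already containing 1 mL of 0.4 mg/mL proteinase K in nuclease-free water, which keeps for about two weeks unrefrigerated. On limited evidence, RNA collected into it lasts three days, probably because RNases are digested. Validate with paired patient swabs. On arrival, heat the closed tubes for 30 minutes at 37°C and 30 at 75°C, handling them as infectious until inactivation is confirmed.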